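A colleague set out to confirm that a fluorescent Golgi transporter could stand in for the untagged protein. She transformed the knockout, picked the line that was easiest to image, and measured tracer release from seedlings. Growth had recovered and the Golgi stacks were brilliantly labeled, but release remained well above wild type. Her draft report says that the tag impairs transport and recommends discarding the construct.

The measurements do not support discarding it. Picking for easy imaging favors heavy expression, which can produce as much efflux as the knockout has. The likely cause is a small pool of active transporter at the plasma membrane, easily overlooked beside brilliant stacks. The recovered growth already hints that her protein works.

The deciding experiment needs at least two knockout lines carrying the fusion under its own promoter, with transcript abundance compared with wild type. She should run these beside wild type, knockout and her original line, using a two-hour load, a cold wash and a chase with unlabeled solute. If released counts divided by released plus retained counts return to normal, the tag is acceptable.

Her original line belongs in a separate gain-of-function analysis. She should test an unrelated solute for leakage, inspect stained cell outlines at matched microscope settings, and compare overexpression with empty vector in wild-type leaves. A rise in those leaves cannot be blamed on failed rescue. These checks matter because the surface explanation is indirect and does not hold for every transporter.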